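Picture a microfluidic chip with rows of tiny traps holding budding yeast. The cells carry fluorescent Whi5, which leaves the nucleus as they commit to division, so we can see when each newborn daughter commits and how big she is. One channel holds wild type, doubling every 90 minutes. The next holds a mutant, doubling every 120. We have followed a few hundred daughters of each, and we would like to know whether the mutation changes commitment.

Many of you would ask how much the cells grow before committing. Let's do the arithmetic. The log of final volume over birth volume is μT, growth rate multiplied by time. Suppose a wild-type daughter waits 30 minutes. That is a third of a doubling. A mutant of the same size that also waits 30 minutes manages only a quarter, and you announce a missing brake. Now suppose she waits 40 minutes. That is a third of a doubling again, and you call her normal. You would be wrong both times.

Why? Because slow daughters do not wait to make up the volume. For doubling times between 86 and 124 minutes, their wait depends on birth size and hardly on growth rate.

So read the clock. Sort daughters into birth-size bins that both strains occupy, take mutant minus wild-type median duration in each, and average.

This rule is empirical, so test it on your chip, with your marker, by slowing wild type with other carbon sources. And don't assume it for mothers or other species.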